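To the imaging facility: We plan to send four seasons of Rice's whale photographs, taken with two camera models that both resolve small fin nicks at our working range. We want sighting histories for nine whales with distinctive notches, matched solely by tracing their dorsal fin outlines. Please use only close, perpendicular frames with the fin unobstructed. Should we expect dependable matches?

Reply: Mixing cameras should cause no trouble, since both capture the necessary detail. A rigid filter can be more serious when it demands something that good evidence lacks, as when a resistance gene search hides a real variant for narrowly missing its score cutoff. Your filter could do that to whales recognised by healed cookiecutter bites, because those hollows can show better from an angle, probably through shading.

You are tracing outlines, though, and your rule asks for precisely what tracing needs. An oblique fin is foreshortened, which distorts its notches, and a partly hidden fin supplies an incomplete edge. Expect dependable matches from the sharp frames of these nine animals. We will apply the broadside, whole-fin selection you requested and have two examiners agree on each match, as usual.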